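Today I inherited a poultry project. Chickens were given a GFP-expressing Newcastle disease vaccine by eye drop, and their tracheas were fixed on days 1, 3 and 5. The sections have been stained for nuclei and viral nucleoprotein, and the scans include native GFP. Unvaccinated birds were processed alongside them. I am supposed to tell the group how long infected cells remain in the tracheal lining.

I should compare the markers across days before trusting green counts. In rabies-vaccinated fox tonsils, they agree initially, but later some nucleoprotein-rich cells lack GFP, so requiring GFP exaggerates clearance. That evidence is slim and may not apply to chickens. I will locate and count cells by nucleoprotein above control background, then score their GFP and calculate the fraction lacking it each day. If that fraction grows, nucleoprotein will define infection, with GFP recorded as a secondary attribute. Lingering antigen alone will not prove continued virus production.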